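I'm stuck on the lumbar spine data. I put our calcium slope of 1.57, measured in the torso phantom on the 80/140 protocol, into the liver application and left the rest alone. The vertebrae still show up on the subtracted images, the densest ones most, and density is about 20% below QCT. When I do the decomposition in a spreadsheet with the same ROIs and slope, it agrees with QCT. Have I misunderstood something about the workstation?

My best bet is that the liver application's iodine beam hardening correction is still on. It treats the slope you typed as a head-sized iodine value and adjusts it for patient size. On sequential 80/140 scans, iodine's slope can rise with size, more than calcium's does, so the correction appears to push yours up. Your torso measurement already includes size, and an effective slope near 1.7 would leave about 20% of the calcium behind, most visibly in the densest vertebrae.

Untick the correction in the advanced parameters, confirm that 1.57 is saved for the 80/140 pair, and reprocess one case. The subtracted values should then match your spreadsheet.

If they don't, plot the difference against QCT density. A roughly constant offset points to the fat and soft tissue base points, which are still set for liver, so enter the values your spreadsheet uses. A sudden jump in dense bone points to the maximum HU limit excluding voxels, so raise it. If the subtraction looks right but density stays low, check the scaling, because the displayed mg/ml is calibrated for iodine. Convert the overlay HU using your own calcium standards instead.

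Save the working settings as a separate preset and check it on the torso phantom. Remeasure the slope for other sizes or protocols, since it can move either way. If your version won't let you disable the correction, use the spreadsheet for the results, since it already agrees with QCT.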